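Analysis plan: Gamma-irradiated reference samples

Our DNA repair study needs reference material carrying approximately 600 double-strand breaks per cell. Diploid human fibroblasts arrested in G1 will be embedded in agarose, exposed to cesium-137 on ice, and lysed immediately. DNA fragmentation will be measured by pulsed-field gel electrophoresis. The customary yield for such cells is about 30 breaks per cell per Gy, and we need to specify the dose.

Predicted breaks do not all appear as RAD-51 foci. Worm mid-pachytene nuclei gain about 0.7 foci per Gy at one hour, a third of the prediction, so focus targets call for doses based on direct counts. Laboratories differ on that figure, and anyone scoring foci should check it.

Here, breakage is measured physically in chilled mammalian cells before repair, the conditions that the customary yield describes. We will therefore use 600 / 30 = 20 Gy without adjustment, and run unirradiated plugs and size standards as usual.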